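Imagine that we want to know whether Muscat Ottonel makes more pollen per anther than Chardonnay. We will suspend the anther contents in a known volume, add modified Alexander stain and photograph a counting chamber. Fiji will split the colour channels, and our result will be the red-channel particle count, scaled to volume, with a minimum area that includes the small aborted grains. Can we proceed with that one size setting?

Notice that the result comes entirely from the red channel. Muscat Ottonel commonly has small fuchsin-stained blobs, and they matter when you divide a green count by a red count to get viability. They register only in green, so counting them raises that ratio, which is why green gets its own minimum area. Here, though, no green count enters the calculation. Whatever the blobs are made of, they add nothing to the red total. So keep your low minimum, count the grains, scale to volume and compare the cultivars as planned.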